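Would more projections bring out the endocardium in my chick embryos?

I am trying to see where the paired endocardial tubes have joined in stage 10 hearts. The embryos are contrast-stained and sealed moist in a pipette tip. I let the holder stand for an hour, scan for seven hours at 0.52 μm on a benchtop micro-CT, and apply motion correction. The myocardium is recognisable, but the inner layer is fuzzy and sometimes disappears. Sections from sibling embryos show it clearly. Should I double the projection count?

Try wrapping the mount in reflective Mylar first. At that magnification the embryo usually sits very near the source, where radiant heat can smear or collapse a single layer of cells. Doubling the projections prolongs the exposure. Your hour of waiting does nothing about heat delivered later, and motion correction cannot reopen a collapsed membrane.

Take a fresh stained embryo and let it set in just-melted cocoa butter in a straw roughly 4 mm in diameter. You might expect fat crystals to look grainy, but the background is smooth even at your voxel size, so try a grey-value threshold first.

Surround the heart's position with a few layers of film, fixed above and below the view, and make sure the straw rotates freely. Once it has equilibrated, repeat one projection after several minutes. Add film or distance if the outline shifts.

How much you will gain is uncertain, as the evidence is sparse. An expendable embryo scanned with the wrap and then without will help you judge. Confirm any apparent fusion histologically, remembering that staining can itself collapse lumens.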